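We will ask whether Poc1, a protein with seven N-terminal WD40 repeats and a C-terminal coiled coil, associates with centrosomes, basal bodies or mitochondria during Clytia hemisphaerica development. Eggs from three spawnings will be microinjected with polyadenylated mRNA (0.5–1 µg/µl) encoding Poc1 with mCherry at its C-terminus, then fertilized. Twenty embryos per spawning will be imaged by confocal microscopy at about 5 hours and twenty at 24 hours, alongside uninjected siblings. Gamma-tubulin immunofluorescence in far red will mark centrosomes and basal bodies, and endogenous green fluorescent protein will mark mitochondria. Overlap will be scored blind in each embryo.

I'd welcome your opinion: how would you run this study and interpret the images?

Imagine we finish with tidy images and the wrong location. What could uninjected siblings and blind scoring have missed? The first candidate is the fusion itself, since we only see where tagged Poc1 goes.

For that to mislead us, mCherry would have to hide a targeting signal. Poc1's WD40 region is its main centriole-targeting module, and a conventional mitochondrial import sequence would also be N-terminal. Our tag sits at the other end. It might disturb some coiled-coil interactions, but wholesale redirection is unlikely, and sharp centriolar dots would be hard to produce by masking. Excess protein could add haze or aggregates, so we favour dim embryos and compare the two ends of our dose range.

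Next, can we trust the green marker? Clytia eggs really do contain maternal GFP targeted to mitochondria, so the choice is sound. Other GFP forms appear as the larva develops, so at 24 hours we should count only granular or tubular signal as mitochondrial. Fixation could dim either fluorescent protein, but a quick comparison with live embryos will reveal that. Neither issue is likely to manufacture a false association.

So we run the study as planned, using a formaldehyde fixation that preserves both fluorescence and gamma-tubulin staining. We scan the channels sequentially, set red background with uninjected siblings, and score single optical sections, because projections would superimpose crowded mitochondria on nearby centrioles.

At 5 hours we expect one or two red dots per cell at gamma-tubulin foci, including spindle poles. At 24 hours we expect apical dots at the basal bodies of ciliated cells. If those dots track gamma-tubulin and the green organelles show no enrichment above the surrounding cytoplasm, we conclude that Poc1 associates with centrosomes and basal bodies, with no detectable mitochondrial pool at these stages.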